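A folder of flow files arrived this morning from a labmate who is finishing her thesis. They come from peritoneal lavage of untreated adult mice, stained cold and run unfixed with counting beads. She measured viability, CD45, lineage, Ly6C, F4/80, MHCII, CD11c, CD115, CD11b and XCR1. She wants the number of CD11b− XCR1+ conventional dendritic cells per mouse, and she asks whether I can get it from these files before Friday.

My first thought is whether discarding CD115+ cells will cost her any dendritic cells. It does when the target is the whole dendritic cell population of the resting peritoneum. The F4/80-low MHCII+ cells that carry both CD115 and CD11c include apparent dendritic cells alongside macrophages, and it takes intracellular RELMα to divide them.

However, she wants only the CD11b− XCR1+ cells. The mixed subset sits in the CD11b+ compartment, while her cells belong to the small CD11b− fraction of the CD115− CD11c+ gate. Reassigning the double positives would not change her number, so I can use the ordinary gates on the files I have.

1. I will check compensation and acquisition stability, then select live CD45+ lineage-negative singlets.
2. I will set aside F4/80-high macrophages and Ly6C+ MHCII− monocytes.
3. From the F4/80-low MHCII+ cells, including those with no detectable F4/80, I will take the CD115− CD11c+ population.
4. I will plot XCR1 against CD11b and gate the XCR1+ CD11b− cluster, using the same boundaries for samples run together.
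5. I will display those events on the earlier plots to make sure that no gate has clipped the cluster.
6. I will divide the gated events by the bead events, multiply by the beads added, and divide by the fraction of the lavage she stained.

These cells are scarce, so I will list the raw event count beside each total. A gate holding 100 events has a counting error of about 10%, and she should be able to see which values are imprecise. I will label the column CD11b− XCR1+ dendritic cells and send it with the gating plots. She needs no new mice or extra staining, and Friday is realistic.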